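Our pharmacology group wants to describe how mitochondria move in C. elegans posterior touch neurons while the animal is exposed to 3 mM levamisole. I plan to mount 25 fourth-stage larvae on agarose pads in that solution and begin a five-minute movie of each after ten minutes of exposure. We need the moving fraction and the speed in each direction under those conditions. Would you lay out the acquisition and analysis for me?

Use the levamisole pads just as you propose. Trouble arises when recordings like these are presented as an untreated baseline, because in these neurons at this stage 3 mM levamisole yields about double the moving fraction found with drug-free membrane restraint. Your question is about movement during exposure. The drug's influence is part of the quantity you want, and omitting it would remove the condition you set out to describe.

1. Select fourth-stage larvae raised under the same conditions, and prepare all pads and drug solutions alike.

2. Note when each worm first touches the solution. Stagger the mounting so that every movie starts at ten minutes and runs for the full five.

3. Film the same portion of the axon in each animal, with constant frame rate and illumination. Record which side the cell body lies on so that you can assign direction.

4. Make a kymograph from each movie and set one movement threshold before scoring. Check that any residual motion of the worm is smaller than that threshold and that small, weakly fluorescent mitochondria can be followed across the set.

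5. Count moving and stationary mitochondria in each larva. Its moving fraction is the moving count divided by the sum of the two.

6. Measure speed as distance traveled divided by time in motion. Average the anterograde and retrograde values separately within each larva.

7. Summarize each of the three measures across the 25 animals, showing the spread and treating each worm as one replicate.

This description requires neither a microfluidic device nor a correction factor. Go ahead, and report the values as transport on agarose during minutes ten to fifteen of exposure to 3 mM levamisole.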